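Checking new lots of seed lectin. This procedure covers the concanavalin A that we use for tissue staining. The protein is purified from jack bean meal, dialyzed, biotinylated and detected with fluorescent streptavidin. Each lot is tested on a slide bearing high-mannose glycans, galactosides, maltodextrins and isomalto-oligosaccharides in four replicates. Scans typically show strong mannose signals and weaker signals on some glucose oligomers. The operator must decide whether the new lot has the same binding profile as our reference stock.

Signals on starch fragments need special handling when the probe is fused to maltose-binding protein. That tag binds them itself, and it is blocked with maltotriose because maltose can leave residual binding. This lectin comes directly from beans and has no fusion partner. Concanavalin A recognizes α-glucose as well as α-mannose, so use the standard assay and treat both as part of its profile.

1. Prepare TBS at pH 7.4 with 0.1% BSA, 1 mM calcium chloride and 1 mM manganese chloride. The lectin needs bound metals for activity. Add no competing sugar, which could suppress the binding being measured.
2. Block the slide according to its supplier's instructions to limit nonspecific adsorption.
3. Dilute the new and reference lots to 0.1, 1 and 10 µg/mL. A range reveals losses of activity that a saturating dose would conceal.
4. Apply both series to the same slide, leaving one well with buffer alone. Sharing a slide reduces variation from printing and handling.
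5. Incubate for one hour in a humid chamber, because drying produces background. Rinse three times with buffer containing 0.01% Tween-20 to remove free lectin.
6. Add fluorescent streptavidin to all wells for 30 minutes in the dark. The buffer well will reveal any binding by the detection reagent.
7. Wash twice with detergent and once without, then spin dry promptly to avoid streaks.
8. Scan all wells at one nonsaturating setting and subtract local background, so that intensities are comparable. Count glycans that are positive in all four spots and negative with streptavidin alone.
9. Compare the rank order and intensity of the hits between lots, including the glucose oligomers. Release the lot if it falls within the laboratory's acceptance range. If all signals are low, check protein concentration and biotin incorporation before concluding that activity has been lost.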